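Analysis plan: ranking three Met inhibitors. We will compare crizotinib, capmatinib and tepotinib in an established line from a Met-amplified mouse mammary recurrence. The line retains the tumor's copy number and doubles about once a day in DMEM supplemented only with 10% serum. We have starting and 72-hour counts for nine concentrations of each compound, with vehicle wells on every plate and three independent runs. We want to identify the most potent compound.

Daily doubling in plain serum medium is the deciding detail. It gives about three doublings during treatment, which is ample for measuring inhibition, so the standard analysis applies.

Some Met-amplified cells proliferate poorly unless given hepatocyte growth factor (HGF), even with serum, EGF and insulin present. Their idle controls can make an active drug look useless, which is the reason to derive such lines in HGF and assay them with and without it. Findings on that need are inconsistent between labs, and it should be judged from each line's own growth. This line is plainly not stalled for lack of ligand. Supplementing it is unnecessary and might reduce its sensitivity.

We will use the existing data as follows.

1. Check each plate's vehicle doublings, calculated as log2(final count/starting count), as routine quality control.
2. Express treated counts as a percentage of that plate's vehicle mean.
3. Fit a four-parameter logistic curve for each compound in each run.
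4. Rank compounds by geometric mean IC50, reporting confidence intervals and maximal inhibition.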